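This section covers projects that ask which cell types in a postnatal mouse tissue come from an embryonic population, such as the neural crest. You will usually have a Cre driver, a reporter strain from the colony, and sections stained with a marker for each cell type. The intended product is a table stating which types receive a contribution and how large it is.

A descendant shows label only if its reporter has recombined and is still detectably expressed. Whole cell classes can fail this requirement. With P0-Cre or Wnt1-Cre, CAG-CAT-EGFP can mark olfactory basal, sustentacular and gland cells without marking receptor neurons, some of which do label with P0-Cre and ROSA26-lacZ.

1. **Breed the driver to two reporters from the start.** Choose different loci and promoters, because drivers sharing a reporter share its failures. Score olfactory neurons with ROSA26-lacZ. ROSA26-YFP and Ai14 need validation, and Ai14 also contains CAG.
2. **Verify expression at the study age.** Cross each reporter to germline Cre and calculate labelled cells divided by marker-positive cells for every type. Where this is well below 100%, enter negatives as uninformative.
3. **Verify recombination at the driver's stage.** For late or inducible drivers, use a control Cre acting then and retain a ROSA26 comparison. An allele that recombines early may resist later.
4. **Stain both reporters with antibodies.** Set thresholds on identically processed Cre-negative tissue, since unequal detection can mimic a reporter difference.
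5. **Sample widely.** Large blank areas separate labelled clusters. Record fractions by animal, cell type and reporter.
6. **Compare progenitors with their progeny.** Labelled basal cells under uniformly dark neurons suggest that the label is failing.
7. **Investigate disagreements by genomic PCR of sorted unlabelled cells.** A recombined allele reveals an expression or detection failure. An intact allele does not prove that Cre was absent.
8. **Confirm positives independently.** Label records Cre activity from any time, so add a second driver on the validated reporter, check local Cre expression and, if possible, trace without Cre. Avoid P0-Cre for ensheathing cells, which express P0.

The olfactory discrepancy is not consistent across laboratories, and its cause is unproven, so check your own stocks. With early Cre, a second reporter matters less once the first is validated in every relevant cell type at the study age.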